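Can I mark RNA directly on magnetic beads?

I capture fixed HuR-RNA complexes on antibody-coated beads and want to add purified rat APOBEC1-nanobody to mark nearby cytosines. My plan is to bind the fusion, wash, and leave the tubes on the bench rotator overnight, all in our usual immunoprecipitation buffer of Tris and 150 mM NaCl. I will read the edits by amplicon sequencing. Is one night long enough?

Best answer: One night should do, provided you change both buffer and temperature. Even at 37 °C in low salt, this enzyme converts only about a quarter of the molecules at a good site. Expect editing to drop below Sanger detection at 75 mM NaCl or at 25 °C. Your plan combines both obstacles, and deeper sequencing may recover only traces.

Bind and wash on ice in PBS, where the enzyme stays reversibly off while you remove the excess. Rinse twice with cold 20 mM Tris pH 7.5, 20 mM NaCl, 5 mM DTT and RNase inhibitor. Resuspend in that mixture and rotate for 16 hours at 37 °C.

Drain the beads well. Carried-over salt equals its concentration × leftover volume / reaction volume, so 10 µL of your buffer in 50 µL adds 30 mM.

Labs report mixed results and the numbers come from a single construct, so first try yours on free RNA at 20, 50, 75 and 150 mM NaCl, alongside a tube without enzyme.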